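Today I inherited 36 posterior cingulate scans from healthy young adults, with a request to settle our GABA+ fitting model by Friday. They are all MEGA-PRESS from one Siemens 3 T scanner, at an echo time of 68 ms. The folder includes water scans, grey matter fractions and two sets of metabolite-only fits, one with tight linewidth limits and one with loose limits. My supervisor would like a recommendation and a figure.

Only about half of the edited 3.0 ppm peak is GABA; macromolecules supply the rest, and something poorly understood sits at 3.2 ppm. Neither extra signal is in this basis. Loose limits could therefore buy a clean residual by smearing GABA over both, probably inflating it and muddying who has more.

So my figure will overlay mean data, components, baseline and residual. I want GABA clear of 3.2 ppm and no baseline hump beneath 3.0 ppm. I'll accept leftover peaks to get that.

I have time to refit, adding a Gaussian for macromolecules (3.0 ppm, two protons, 14 Hz at half maximum) over a stiff baseline. I'll report it summed with GABA, after checking that neither has crept sideways.

Since grey matter holds more GABA, I'll also rank-correlate its fraction with water-referenced values, omitting tissue correction and bivariate outliers, and bootstrap the differences between models. But even 60 people leave about ±0.25 of uncertainty per correlation. With 36, my recommendation has to rest on the component shapes.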